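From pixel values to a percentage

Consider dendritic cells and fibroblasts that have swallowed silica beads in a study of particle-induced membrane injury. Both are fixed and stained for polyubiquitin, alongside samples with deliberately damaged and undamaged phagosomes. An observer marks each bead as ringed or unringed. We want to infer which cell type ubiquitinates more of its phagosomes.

The antibody labels both rim and cytosol. Call their mean intensities R and C, and the cytosolic standard deviation s. A ring's excess, R − C, competes with that variation, giving contrast = (R − C)/s. Bright, uneven cytosol can therefore lower counts without changing recruitment.

It follows that intact cells suffice whenever positive and negative controls separate, as they usually do for Legionella in mouse marrow macrophages and U937 cells. If cytosol obscures the positives, lower C by staining phagosomes from each cell type's postnuclear supernatant. Masking varies between labs and is untested for beads, so check your controls first.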